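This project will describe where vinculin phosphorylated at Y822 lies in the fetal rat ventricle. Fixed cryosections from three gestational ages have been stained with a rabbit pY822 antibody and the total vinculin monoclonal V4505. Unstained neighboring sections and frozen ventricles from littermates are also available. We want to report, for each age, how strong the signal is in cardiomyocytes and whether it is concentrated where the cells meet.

The V4505 channel will not determine which phospho-signal is accepted. In developing mouse heart, this antibody labels adhesions but misses the cytoplasmic puncta that carry most pY822 staining, possibly because a conformational change hides its epitope. A V4505 mask could therefore remove most of our signal. Whether fetal rat behaves likewise needs testing.

We will first check specificity on spare sections with phosphatase treatment and a second pY822 antibody, recognizing that both are weaker evidence than Y822F tissue. Puncta that pass will be retained even where V4505 is blank.

Further sections will be co-stained for pY822, alpha-actinin and N-cadherin, and imaged in single confocal planes that include cell interiors. Negative controls will set thresholds. Signal strength will be the background-subtracted mean over the whole cardiomyocyte area outlined from alpha-actinin. Localization will be the mean at N-cadherin junctions divided by the cytoplasmic mean, with values above one indicating junctional enrichment.

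We will not interpret pixelwise pY822/V4505 ratios as fractions phosphorylated. Age trends will be checked by phospho-to-total band ratios on denaturing blots.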